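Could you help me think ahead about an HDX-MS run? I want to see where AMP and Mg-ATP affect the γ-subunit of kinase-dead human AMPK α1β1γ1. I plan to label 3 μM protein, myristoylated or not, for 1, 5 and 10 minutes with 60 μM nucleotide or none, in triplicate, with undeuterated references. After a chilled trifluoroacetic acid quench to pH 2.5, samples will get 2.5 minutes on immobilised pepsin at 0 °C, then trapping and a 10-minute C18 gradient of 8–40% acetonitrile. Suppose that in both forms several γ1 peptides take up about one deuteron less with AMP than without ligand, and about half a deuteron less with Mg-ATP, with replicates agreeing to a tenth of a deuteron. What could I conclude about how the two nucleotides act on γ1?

Backbone amides exchange slowly when they are hydrogen bonded or buried, so a ligand that steadies part of a protein lowers its deuterium uptake. The cold, acidic quench preserves much of that label, and pepsin lets you assign it to short stretches of sequence. Some label is lost during digestion and chromatography, but a given peptide loses about the same fraction with and without ligand, so the comparison holds.

You only see the stretches that yield identifiable peptides, and pepsin could miss parts of γ1. That would matter if you had found no change and wanted to call the subunit unresponsive, or wanted to claim that only certain regions respond. Here your evidence comes from peptides you did recover, and a gap elsewhere cannot create or erase their protection. Just show any gaps as unmeasured on your coverage map.

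The differences are also well clear of the noise. One deuteron and half a deuteron are roughly ten and five times your replicate scatter, and they recur across several peptides in both protein forms.

You could therefore conclude that both nucleotides bind and protect those regions of γ1, and that at 60 μM, AMP protects them more than Mg-ATP does. Neither effect requires β1 myristoylation. Map the peptides onto the four CBS repeats. Protection around the nucleotide pockets would fit direct binding and local stabilisation, while protection farther away would suggest a transmitted change in structure or flexibility.

The size of the protection reflects both how often a site is occupied and how much the bound nucleotide steadies it. Mg-ATP generally binds γ1 more weakly than AMP, so its smaller effect could come from either. Report that the two nucleotides reduce exchange in the same regions of γ1, with AMP having about twice the effect at this concentration.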